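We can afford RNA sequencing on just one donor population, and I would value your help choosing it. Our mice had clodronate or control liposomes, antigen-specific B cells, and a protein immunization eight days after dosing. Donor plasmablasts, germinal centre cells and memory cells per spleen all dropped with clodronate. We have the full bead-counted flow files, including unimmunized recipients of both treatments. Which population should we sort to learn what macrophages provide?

Reanalyse before choosing, because all three drops could reflect lasting, general B cell loss from clodronate. Labs disagree about that effect, so check and report your totals separately.

If they fell, divide each subset by its own spleen's total B cells, plasmablasts included. Similar donor frequencies in your unimmunized groups validate this. Similar donor counts there favour counts instead. Otherwise, scale to each treatment's mean unimmunized donor count.

Sequence a population that remains reduced and also loses share among donor cells. If none does, these data identify no selective target.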